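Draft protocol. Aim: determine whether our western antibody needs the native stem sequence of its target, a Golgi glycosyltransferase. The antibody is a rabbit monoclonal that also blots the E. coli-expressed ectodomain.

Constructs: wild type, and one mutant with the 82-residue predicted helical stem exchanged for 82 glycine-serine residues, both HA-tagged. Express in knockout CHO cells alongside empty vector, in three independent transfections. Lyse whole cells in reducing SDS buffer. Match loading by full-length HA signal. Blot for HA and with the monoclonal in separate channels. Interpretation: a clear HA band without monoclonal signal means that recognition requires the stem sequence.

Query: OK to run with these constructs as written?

Where could the mutant protein go? Replacing the stem might leave it in the endoplasmic reticulum or send it past the Golgi. Whole-cell lysis collects it either way. Shedding or degradation could lower the yield, but matching full-length HA signal accounts for that.

Could the replacement itself be modified? It faces the lumen, and serines next to glycines can accept xylose and sometimes glycosaminoglycan chains. CHO cells can make those chains. Some mutant protein might therefore run as a smear. Would that produce a false answer? I doubt it. The comparison rests on a clear full-length HA band, and the monoclonal is tested against those same molecules. If no such band appears, the stated criterion is simply not met.

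Could misfolding destroy an epitope elsewhere in the enzyme? That is unlikely to matter after reduction and SDS. Could altered trafficking remove a sugar that the antibody needs? The antibody blots the bacterial ectodomain, so it does not need mammalian glycans. New sugars on the linker are also unlikely to hide a distant epitope on a denatured chain.

What else could supply a signal? The knockout removes endogenous enzyme, and empty vector reveals unrelated bands. An epitope spanning a stem boundary would also be lost, but that still fits your wording that recognition requires the stem sequence.

I expect an interpretable result with good confidence. Run the constructs as written.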